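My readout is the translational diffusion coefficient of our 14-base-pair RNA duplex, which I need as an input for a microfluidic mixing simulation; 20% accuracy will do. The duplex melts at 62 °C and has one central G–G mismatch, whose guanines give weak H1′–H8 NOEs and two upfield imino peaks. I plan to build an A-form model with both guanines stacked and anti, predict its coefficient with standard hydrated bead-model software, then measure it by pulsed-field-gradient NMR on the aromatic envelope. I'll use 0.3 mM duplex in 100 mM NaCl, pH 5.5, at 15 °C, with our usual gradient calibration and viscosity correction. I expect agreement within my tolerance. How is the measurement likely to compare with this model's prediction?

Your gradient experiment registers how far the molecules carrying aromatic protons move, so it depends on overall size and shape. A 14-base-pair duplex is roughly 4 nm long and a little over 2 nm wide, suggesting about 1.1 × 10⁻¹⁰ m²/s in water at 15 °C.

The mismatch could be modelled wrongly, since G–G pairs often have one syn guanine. A fixed syn base would give a strong H1′–H8 NOE, but two guanines trading syn and anti roles can broaden that peak until it looks weak. Your spectra therefore do not establish the anti–anti arrangement. What matters for the simulation is whether getting it wrong changes the drag on the whole molecule.

In either arrangement the guanines sit within the helix, between two base-paired stems, so the outline is nearly the same. Even adding or removing an entire base-pair step would change the length by about 7% and the diffusion coefficient by only about 3%.

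A larger error would require a different diffusing species. At 47 degrees below the melting temperature, free strands should be negligible. End-to-end dimers would diffuse about 25 to 30% more slowly, so most of the RNA would have to associate to breach your tolerance, which is unlikely at 0.3 mM in 100 mM NaCl alone. Your gradient calibration and viscosity correction cover the main errors of scale.

I expect the measurement to fall within 20% of the prediction, so go ahead as planned. The agreement will give you a usable coefficient, although it will say nothing about which way the guanines face.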